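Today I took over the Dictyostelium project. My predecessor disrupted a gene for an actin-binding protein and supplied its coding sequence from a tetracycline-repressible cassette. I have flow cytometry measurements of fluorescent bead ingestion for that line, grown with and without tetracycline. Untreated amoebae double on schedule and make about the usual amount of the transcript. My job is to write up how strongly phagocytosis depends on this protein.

Cells whose only copy of a gene answers to an artificial promoter may lack some of its function before anyone turns it down. Average mRNA and doubling time can both look fine in such cells. If these amoebae already eat poorly, my files record just the remaining drop, and I could describe a major contributor as a minor one. I have no good evidence on how likely that is here, so I need to measure it.

I will begin by integrating the gene, with its native promoter and terminator, into the conditional line. The yeast starting point of about 1 kb per flank may not transfer, so I will inspect the neighbouring intergenic regions.

Next I will thaw the parent and run all three lines through the bead assay on the same days, with and without tetracycline, from independent cultures. Should full repression stop growth, I will reduce the dose until the transcript falls but the cells still divide nearly normally.

With parental uptake as W, untreated conditional uptake as U and repressed uptake as R, I will tabulate three ratios. U/W is what the engineering cost, R/U is what repression adds, and their product R/W is the overall effect. If tetracycline shifts the parent, I will divide R by that fold change.

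The confidence interval on U/W decides how I proceed. If it excludes any difference I would care about, my predecessor's comparison stands. If U is depressed and the native copy brings it back, the protein matters for phagocytosis however little tetracycline does. If uptake stays low, I have to consider an unrelated mutation, an effect of the cassette or a rescue construct that does not work.

Last, I will repeat this in an independently isolated line, and perhaps challenge untreated cells with mild heat to look for hidden weakness. The write-up will note that complete loss could be more severe. Until I have W, I can state only how much tetracycline changes this particular line.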